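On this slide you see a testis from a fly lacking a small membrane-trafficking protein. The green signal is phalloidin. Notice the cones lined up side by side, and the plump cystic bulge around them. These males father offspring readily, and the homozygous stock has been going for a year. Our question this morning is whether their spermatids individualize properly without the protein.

You cannot tell yet. Half these cysts could have failed outright, because cones can keep formation without separating spermatids, and the remaining cysts would keep the stock going. We know that is possible, though not how frequent it is.

So examine mature cysts from several males by electron microscopy, and ask two separate questions. Does every spermatid have its own membrane? Has its cytoplasm been cleared? Work out each male's fraction of failing cysts for each question. You may say "normal" only when both match controls within a limit you chose before looking.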